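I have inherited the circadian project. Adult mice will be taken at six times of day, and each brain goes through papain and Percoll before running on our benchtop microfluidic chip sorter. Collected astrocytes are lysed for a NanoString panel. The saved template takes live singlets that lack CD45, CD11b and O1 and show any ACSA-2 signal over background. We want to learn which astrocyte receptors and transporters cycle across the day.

Neither the chip nor the probe readout changes what is in the suspension. That template will accept ACSA-2-intermediate events, which bring neuronal and endothelial RNA past all three exclusion antibodies. I can't rely on neurons dying in the digest, since a fragment with no nucleus looks viable by DAPI and the probes will count its transcripts. A neuronal receptor rhythm could end up credited to astrocytes.

I'll split the positive events into high and intermediate gates, view each on this instrument's scatter channels, and use their different profiles to position the cut. Only the high population gets collected, by the same rule at all six times.

Because I haven't seen this validated on our sorter, I'll first use a spare brain for qPCR on unsorted, high-only and high-plus-intermediate material. Snap25 and Syt1 will report neuronal carryover, Pecam1 and Tie1 endothelial carryover, and Aldh1l1 enrichment. Both contaminant signals should be very low in the high-only tube, or I'll raise the boundary. Those genes also belong on the NanoString panel. I may lose some dim astrocytes, and I'll say so in the write-up.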